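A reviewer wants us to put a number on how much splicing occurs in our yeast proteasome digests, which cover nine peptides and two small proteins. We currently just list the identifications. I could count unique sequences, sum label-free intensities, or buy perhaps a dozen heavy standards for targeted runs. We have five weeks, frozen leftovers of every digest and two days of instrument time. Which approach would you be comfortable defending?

I'd sum label-free intensities and report the spliced share of total product signal for each substrate. Counts overweight rare products, and a dozen standards cannot give a total across eleven substrates.

Use existing files if acquisition was comparable. Otherwise, duplicate one-hour runs of one digest per substrate, randomised with controls and blanks, fit into two days. Exclude intact substrate, synthesis artefacts, products sharing their junctions and hits with a plausible unspliced explanation. Give the median and range for the peptides, both proteins separately, and sequence counts alongside. Call it a signal fraction, because ionisation differences prevent a molar interpretation. List substrate lengths and split the counts by whether products retain an original substrate end, since those that do are more often spliced in peptide digests and can inflate the share for short substrates.

Heavy standards are better if the reviewer wants absolute yields of particular products. In that case, order quantified standards now for six spliced and six ordinary products, since delivery can take a month.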